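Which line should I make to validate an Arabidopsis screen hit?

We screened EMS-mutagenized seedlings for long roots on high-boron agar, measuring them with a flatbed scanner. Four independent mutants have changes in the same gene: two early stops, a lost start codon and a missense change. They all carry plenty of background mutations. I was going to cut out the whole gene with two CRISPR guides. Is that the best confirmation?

Recreate the exact changes in the unmutagenized parent, starting with one stop and the missense allele. Compare homozygotes with the parent and original mutants on your screening agar. Matching the mutant shows that the change is sufficient.

Keep the excision as a comparator. It may well agree, but early stops and start losses don't guarantee complete inactivity, and removing everything could shorten roots even though your alleles lengthen them. You would then reject the right gene. Agreement on another mineral stress or a reporter wouldn't establish equivalence on high boron.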